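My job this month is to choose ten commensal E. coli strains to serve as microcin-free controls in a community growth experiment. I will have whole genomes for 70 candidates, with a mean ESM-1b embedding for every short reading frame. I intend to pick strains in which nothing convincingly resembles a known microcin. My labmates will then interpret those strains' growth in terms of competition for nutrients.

These data come from translating stretches of 30–150 codons in six frames and averaging each peptide's residue embeddings. A microcin becomes one vector among thousands, and I only see it if it ranks well. With cosine distance, a real one can fall outside the first five whichever other microcin I query. Since I am selecting for blanks, I could be selecting those very misses as controls.

I will therefore sort by ascending Manhattan distance, Σ|qᵢ − xᵢ|, between raw, unnormalized query and peptide vectors. That should catch about nine in ten. I will use several queries and set aside strains whose leading hits have a double-glycine-type leader and a nearby exporter.

Findings vary from lab to lab, so I will also rank known microcins within their full genomes by Manhattan, Euclidean and cosine distance, omitting self-matches. If nothing brings them into the top five, I will revisit the reading frames and embeddings before choosing strains. Otherwise, I will use a metric that passes and hand over ten strains labeled "no microcin detected."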